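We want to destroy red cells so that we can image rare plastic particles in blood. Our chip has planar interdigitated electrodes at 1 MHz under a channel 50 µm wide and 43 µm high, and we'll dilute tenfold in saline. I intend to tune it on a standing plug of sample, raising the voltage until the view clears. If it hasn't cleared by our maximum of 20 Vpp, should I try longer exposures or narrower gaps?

Before either, ask where the cells would be spending that exposure. Extra time or intensity does little when an agent acts locally and also shoves its targets out of reach. They stay in the nearest refuge until something else dislodges them.

In a standing plug, the refuges are the electrode centres. Negative dielectrophoresis holds red cells there, away from the damaging field at the edges. The view can therefore stay full at a voltage that would completely clear a flowing sample, and you might redesign a good chip. Longer exposures could eventually clear it by heat, giving you a false electrical threshold.

Try pumping at about 10 µL/hr, a little over 1 mm/s, so that the liquid drags cells across successive edges. Tune with particle-free blood to make scoring easy. Once cells are exiting steadily, apply 20 Vpp and wait several transit times. You want cells visible at the inlet, absent from the outlet, and not banking up over the electrodes. They should return when you switch off. Come down by 1 V per run until some get through, letting the chip cool and rejecting any run with the outlet near 50 °C. Then repeat at faster flows, which need more voltage, and choose your imaging speed from that map, checking it with an effluent cell count.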